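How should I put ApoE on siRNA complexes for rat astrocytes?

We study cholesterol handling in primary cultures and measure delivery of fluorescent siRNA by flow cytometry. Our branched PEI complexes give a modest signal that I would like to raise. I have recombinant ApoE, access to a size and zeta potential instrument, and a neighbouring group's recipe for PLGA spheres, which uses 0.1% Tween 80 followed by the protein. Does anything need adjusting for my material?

Yes, drop the Tween 80 (polysorbate 80). It anchors ApoE on solid spheres, but on electrostatic polyplexes it can reduce uptake to that of free siRNA. Your instrument may give no warning, because size and charge in buffer can stay normal, and ApoE binding can even improve. The complexes may come apart in medium, although that is unproven.

Mix PEI into siRNA at about N/P 7 in 10 mM HEPES, pH 7.2, and wait 30 minutes. Add ApoE to 12.5 µg/mL and leave it for an hour at room temperature. That concentration is only a starting point, so titrate it against uptake. Run volume-matched uncoated complexes and free siRNA alongside, and quench surface fluorescence with trypan blue before cytometry.

Expect only a slight improvement with PEI. A polymer rich in hydrophobic subunits should hold ApoE better and benefit more. This advice rests on limited work in glioma cells, so check it in your astrocytes by including complexes given Tween without ApoE. Let uptake and knockdown decide which formulation you keep.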